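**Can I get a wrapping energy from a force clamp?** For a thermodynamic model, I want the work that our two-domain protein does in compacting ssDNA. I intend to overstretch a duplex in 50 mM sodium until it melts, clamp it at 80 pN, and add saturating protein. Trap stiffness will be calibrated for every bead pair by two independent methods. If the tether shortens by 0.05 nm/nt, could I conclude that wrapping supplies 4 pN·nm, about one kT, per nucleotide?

**Accepted answer.** Force calibration is what usually gets challenged in an energy measurement, and your two methods cover it.

Look instead at what the displacement belongs to. Your sample has a taut component with a relaxed one beside it. In any such arrangement, joining them makes a stiffer object, which extends less under the same force. The ends move together, but the movement says nothing about either component being wound up.

The relaxed component here is the other DNA strand, which melting peels back but usually doesn't remove. Some proteins probably join it to the taut one, although the evidence is indirect. Force times distance would still be work done against the trap, but you would be assigning it to the wrong process. True shortening of ssDNA at this force can be a tenth as large, so your wrapping term could be far too high.

You couldn't draw that conclusion, then, because 0.05 nm/nt is just what two uncompacted strands give by splitting 80 pN between them. Verify this for your buffer by fitting bare ssDNA with the extensible freely jointed chain and evaluating x(F) − x(F/2). Next, make a real single strand, for example by overstretching a construct nicked twice on one strand so that the piece between floats away. Check its bare elasticity, confirm that the protein still saturates it, and measure shortening at 80 pN and several lower forces. Put only those displacements into your calculation of wrapping work.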